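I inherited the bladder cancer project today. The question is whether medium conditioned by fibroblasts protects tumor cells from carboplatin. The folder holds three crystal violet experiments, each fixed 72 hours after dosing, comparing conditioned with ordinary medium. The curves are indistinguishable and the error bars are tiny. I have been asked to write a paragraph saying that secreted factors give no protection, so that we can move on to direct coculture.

Every plate was fixed on day three, which is early for carboplatin. Crystal violet stains whatever remains attached, presumably including arrested cells that would have died by day five. If the medium rescues those cells, I could be missing a large effect. The tiny error bars don't help me, since each repeat would miss it in the same way.

So I need 120-hour plates alongside fresh 72-hour ones, in three independent runs. I'll try 3,000 cells per well and make sure that both media support untreated growth to the end. I'll also add lower doses to catch a falling IC50. Each medium gets its own untreated reference at each time, and I'll calculate IC50(conditioned)/IC50(ordinary).

Conditioned medium might alter proliferation, so I'll fix a plate at dosing for growth correction. Any late protection will need backing from PARP and caspase-3 cleavage.

I know of little evidence on how often this happens, and the curves may well stay together. Today's paragraph can only say that we detected no protection after 72 hours and have not tried longer.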